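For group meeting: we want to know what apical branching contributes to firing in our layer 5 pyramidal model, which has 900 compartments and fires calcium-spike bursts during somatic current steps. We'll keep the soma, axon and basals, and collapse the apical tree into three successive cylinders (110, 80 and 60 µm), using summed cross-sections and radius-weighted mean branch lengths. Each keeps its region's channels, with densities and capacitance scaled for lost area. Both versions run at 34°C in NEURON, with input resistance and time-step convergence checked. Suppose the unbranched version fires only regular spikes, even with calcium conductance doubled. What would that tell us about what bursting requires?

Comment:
We'd be tempted to say that bursting requires branching, so let's follow what the collapse actually does. Lost membrane could reduce both calcium current and capacitive load, but we're scaling densities and capacitance to cover that. Channel kinetics stay the same at 34°C, and the convergence check makes a numerical loss of bursts unlikely. Neither looks like our explanation.

The lengths are more troubling. Our three cylinders add up to 250 µm, whereas the calcium initiation zone in a large layer 5 cell usually lies around 600 µm or more from the soma. Averaging branch lengths doesn't preserve the path through branches connected end to end, and summing cross-sections gives us a thick cable. We would therefore have put the distal channels behind a much smaller axial resistance. Scaling the membrane restores its total load, but does nothing to restore that resistance.

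That matters because these bursts depend on partial electrical separation. The dendrite has to hold a slow depolarisation while the soma repolarises, then return current to trigger further spikes. If we couple them too tightly, the somatic potassium currents pull the dendrite down after every spike and the calcium plateau may never develop. We could get regular firing from shortening alone, whether or not branches contribute anything.

Would our other checks expose this? Somatic input resistance can match quite well, since it largely reflects the leak we've preserved and says little about transfer to the tuft. Doubling calcium conductance doesn't settle it either, because extra inward current need not recreate a separate compartment, and it may recruit more calcium-activated potassium current.

So we'd conclude only that this particular reduction fails to burst, leaving the need for branching open. We're sure the comparison is confounded, and think excessive coupling is the likeliest cause, though unproven. We'll rebuild the unbranched cable to preserve the original path length and axial resistance to the calcium zone, keeping regional conductance and capacitance totals fixed, and repeat the same current steps.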